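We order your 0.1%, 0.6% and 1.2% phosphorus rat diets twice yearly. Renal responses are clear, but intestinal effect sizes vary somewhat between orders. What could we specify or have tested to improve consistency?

Start by fixing the phosphate salts and protein source, because equal total phosphorus doesn't guarantee equal absorbable phosphorus. I'd specify the following:

- Make all three diets from one base mix, with calcium, sodium and potassium matched.
- Blend monobasic and dibasic salts to match diet pH, say 7.2, checking every batch in identical water slurries. Monobasic salts alone add acid, which may alter intestinal uptake. That effect is uncertain, so compare both formulations before switching.
- Reserve one protein lot across orders. Casein can supply nearly all the phosphorus in a 0.1% diet, so consider egg white with added biotin.
- Have each batch assayed for phosphorus, calcium, magnesium and vitamin D3, agreeing tolerances such as 10% for phosphorus.
- Keep pelleting, irradiation and storage time consistent.

Freeze 200 g of each lot, and run old and new lots side by side once. If they agree, standardise rat age, time since feeding and the segment sampled, using duodenum or jejunum. Intestinal responses are usually smaller and noisier than renal ones, so some variation will remain.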